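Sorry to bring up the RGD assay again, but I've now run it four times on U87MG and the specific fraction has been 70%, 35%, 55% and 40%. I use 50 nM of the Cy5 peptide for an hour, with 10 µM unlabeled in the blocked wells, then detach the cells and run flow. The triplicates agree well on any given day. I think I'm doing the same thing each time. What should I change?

I'd change the detachment first. Surface-bound RGD comes off during harvesting, since trypsin can damage integrins and EDTA strips the cations they need. Small timing differences would shift a whole day's wells together.

1. Detach before staining, using a short, timed Accutase treatment, and allow 30 minutes of recovery. Stain for an hour on ice in HEPES-buffered saline with 1% BSA and 1 mM each of calcium and magnesium. Wash twice cold and read promptly. If you need uptake, keep your 37 °C incubation and remove surface peptide with a brief acid wash before harvesting.

2. Standardize the cultures, because integrin levels vary with density and passage. Seed the same number 48 hours ahead, harvest near 70% confluence, and stain a parallel sample for αvβ3 with LM609.

3. Use single-use aliquots of both peptides and add the blocker 15 minutes early. Your 10 µM should be enough for a good cyclic RGD. Gate out dead cells, which soak up Cy5 conjugates.

Before repeating, compare the raw medians from your four runs, assuming unchanged cytometer settings. If the unblocked signal moves, suspect harvesting or expression. If the blocked signal moves, suspect viability, probe aggregation or the blocker. Should background remain high, try 10 to 20 nM probe.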